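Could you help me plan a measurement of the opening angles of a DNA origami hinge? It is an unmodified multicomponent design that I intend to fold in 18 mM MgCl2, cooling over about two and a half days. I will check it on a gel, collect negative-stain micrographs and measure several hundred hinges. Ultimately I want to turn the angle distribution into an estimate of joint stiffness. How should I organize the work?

Your stiffness estimate depends on imaging free hinges, since neighbors stuck together can hide or constrain the arms. Start by changing the fold. Multi-day ramps at this magnesium level produce many more multimers and aggregates than 1–4 hours in the folding window, for nearly the same monomer band. This is known for a handful of designs, so check it with yours.

1. Follow scattering in a temperature-controlled fluorometer, with both wavelengths at 350 nm, using 250 µL of 10 nM scaffold and 100 nM staples. From 67 °C, descend one degree per half hour. Large rises mark the window.
2. Heat fresh mixture at 67 °C for 15 minutes. Spend 30 minutes per degree in the window, or up to an hour where scattering kept increasing, then cool rapidly to 4 °C.
3. Check the gel for monomers, and confirm the leading band's shape by microscopy.

Equal staple incorporation and mechanical behavior between programs aren't established, so use one schedule throughout and report it. Then calculate stiffness from the angles of isolated, intact hinges.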